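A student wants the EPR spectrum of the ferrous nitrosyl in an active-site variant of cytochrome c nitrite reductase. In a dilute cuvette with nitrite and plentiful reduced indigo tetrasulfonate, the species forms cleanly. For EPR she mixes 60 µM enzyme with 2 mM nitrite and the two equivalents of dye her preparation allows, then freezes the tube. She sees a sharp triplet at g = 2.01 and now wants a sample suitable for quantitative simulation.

Such a signal reflects a balance between nitrosyl formation and NO loss. In the cuvette, spare reductant rebuilds every complex that dissociates. In the EPR tube, turnover drains the dye, so expect half or more of the sites to lack NO. Free NO pushes dissociation backward and can double or triple the signal.

Working anaerobically, incubate the same mixture in 50 mM HEPES, pH 7, for 30 minutes. Then add 30 equivalents of the NO donor DEANO (1.8 mM final) from a 20 mM stock in dilute NaOH, pH 11 or above. Cap, wait 60 minutes and freeze.

The wait matters because variants can take over an hour to fill, probably because slow loss of the proximal ligand pulls an unfavorable reduction forward. The completed fraction is 1 − 2^(−t/t½), so with a 30-minute half-life, ten minutes gives only a fifth.

These are working values with narrow support. Check occupancy by double integration against Cu-EDTA near 100 K without saturation, and compare the line shape with that of a sample frozen before donor addition.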